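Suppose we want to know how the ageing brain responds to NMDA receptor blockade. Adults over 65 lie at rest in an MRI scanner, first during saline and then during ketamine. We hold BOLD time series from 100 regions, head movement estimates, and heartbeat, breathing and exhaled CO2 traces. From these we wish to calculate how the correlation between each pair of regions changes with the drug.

Write each region's signal as y = s + g + a, where s is neural, g is noise captured by recordings, and a is the remaining spatially structured artefact. Regressing out the recordings ideally leaves s + a.

Take two regions with equal variances, and assume that signal and artefact are independent. With C for covariance between regions and V for variance,

r = (C_s + C_a) / (V_s + V_a).

Thus r is a variance-weighted average of the neural and artefact correlations. If the drug adds a strongly shared artefact, r can rise even while neural coupling falls. Accurate recordings do not prevent this, because a is what they fail to model.

Since a has a spatial pattern, spatial independent component analysis (ICA) can estimate it. Under ketamine, removing such components can turn the mostly positive changes left by physiological or tissue regression into mostly negative ones. Whether this happens in older adults must be checked.

So decompose each run, classify noise with FIX, and inspect the labels under both infusions. ICA misses global noise, so fit its noise time courses jointly with 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2. High-pass both sides of the regression at 0.01 Hz. To expose the effect of this choice, refit using only physiology, only white matter and cerebrospinal fluid, and only ICA, with motion in each.

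Every regressor also removes some s by chance. We therefore need controls with the same number and spectra but unrelated timing. Randomise each ICA and physiological regressor's Fourier phases until |r| with its original is below 0.1, then add them to the tissue model. An ICA-like result points to nonspecific loss, whereas persisting increases mean that count does not explain the reversal.

For each model, test atanh(r_ketamine) − atanh(r_saline) across participants with false discovery rate correction. Tabulate signs and overlap, and cross-check with dual regression.

We never observe s, and rejected components may contain some of it. Prefer ICA when drug noise is large or unknown, display all models, and call only their shared BOLD changes robust.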